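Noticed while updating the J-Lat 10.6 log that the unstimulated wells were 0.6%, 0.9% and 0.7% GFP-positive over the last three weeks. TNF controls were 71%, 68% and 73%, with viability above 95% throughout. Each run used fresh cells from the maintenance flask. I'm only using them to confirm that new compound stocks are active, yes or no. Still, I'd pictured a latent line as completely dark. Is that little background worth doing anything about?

No, that background is normal for J-Lat 10.6. A few cells reactivate spontaneously, so the line is never completely dark. A steady baseline below 1%, with TNF responses around 70% and high viability, is an excellent window for checking stocks.

Carry on with the same gate and your usual controls. I'd only thaw an earlier passage if the background climbed steadily to several percent or the TNF response fell substantially.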